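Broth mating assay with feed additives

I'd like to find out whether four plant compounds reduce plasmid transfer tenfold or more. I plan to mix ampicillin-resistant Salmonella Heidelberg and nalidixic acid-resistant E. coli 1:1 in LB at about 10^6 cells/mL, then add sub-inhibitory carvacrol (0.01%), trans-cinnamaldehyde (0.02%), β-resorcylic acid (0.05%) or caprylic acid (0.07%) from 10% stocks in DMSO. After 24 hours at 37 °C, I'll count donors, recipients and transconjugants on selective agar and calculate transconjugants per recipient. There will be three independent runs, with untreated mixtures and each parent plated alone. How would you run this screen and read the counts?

I first wonder whether a compound could lower the ratio without affecting transfer itself. Mating depends on donor density, and sub-inhibitory doses can still slow growth. However, going from 10^6 to roughly 10^9 cells/mL takes only ten doublings, so even moderately slowed cultures should plateau well before 24 hours. A false tenfold hit would need a large donor deficit, a long delay or selective suppression of transconjugants. Parent counts reveal the first, and follow-up growth curves would reveal the others.

Next I consider what comes with the additives. DMSO ends up at 0.1–0.7%, and the two acids at roughly 3–5 mM will lower LB's pH somewhat. I wouldn't expect either change alone to cut transfer tenfold, though a 0.7% DMSO control is easy to include.

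Could colonies arise on the double-selective plates without mating in the broth? Spontaneous nalidixic acid-resistant donors should occur at roughly 10^-8 per cell, which matters only if transfer is very rare, and the parent-only plates measure that background. Mating on the plate should also be minor because nalidixic acid inhibits transfer from sensitive donors.

I would run the screen essentially as planned. I'd count donors on ampicillin, recipients on nalidixic acid and transconjugants on both, using a differential agar or subtraction to remove transconjugants from the donor count. I'd want untreated mixtures to give at least about 10^3 transconjugants/mL and to sit a hundredfold above background. Within each run, I'd divide the treated transconjugant-to-recipient ratio by the control ratio, reporting empty plates as detection limits. A consistent value of 0.1 or less, with both parents within about two- to threefold of control, is a hit for reduced net transfer. If a parent falls comparably to the transconjugants, I'd retest at a lower dose. I'd confirm hits in a short, pH-matched mating before claiming direct inhibition of conjugation.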